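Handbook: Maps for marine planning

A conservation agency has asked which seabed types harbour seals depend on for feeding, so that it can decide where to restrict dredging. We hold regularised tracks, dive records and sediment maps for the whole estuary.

1. Compare pooled hidden Markov models with and without a second, broader search state. A single search state can turn wide-searching seals' feeding grounds into apparent travel corridors.
2. Map both, keeping the addition only if it is coherent and confines transit to fast, directed movement. Habitat estimates inherit these labels.
3. If it stays, regress search versus transit, then focused versus broad search, on sediment, using logistic models with individual random intercepts. Multiply their probabilities to map focused search.
4. Supply total search too, marking both maps as putative foraging because feeding is unconfirmed.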